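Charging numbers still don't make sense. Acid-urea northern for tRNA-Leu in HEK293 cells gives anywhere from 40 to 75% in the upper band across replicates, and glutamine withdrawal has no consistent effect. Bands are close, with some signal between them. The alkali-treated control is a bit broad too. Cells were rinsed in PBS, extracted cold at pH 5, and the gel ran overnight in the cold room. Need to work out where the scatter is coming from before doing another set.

My best bet is that the scatter comes from splitting two poorly resolved bands. tRNA-Leu is long, so leucine shifts it very little, and the broad deacylated control points to the gel or mixed species. Glutamine withdrawal may also leave Leu charging unchanged, so I should reprobe for tRNA-Gln.

First I'll run one RNA prep in three lanes beside independent preps and requantify with fixed boundaries. Scatter within one prep implicates the gel or measurement, while scatter only between preps implicates handling or the cultures.

- For resolution, I'll load 2 to 5 µg on a 40 cm, 6.5% acid-urea gel and run the tRNA well down. Mixing untreated and deacylated RNA just before loading will show whether the bands separate.
- The probe may see several Leu species. I'll use a more specific one, wash more stringently, and precipitate the control after 45 minutes at pH 9 and 37 °C so its salt matches.
- The PBS rinse could briefly starve the cells. I'll aspirate and lyse directly, one dish at a time, then keep the RNA in pH 5 acetate, unheated.

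Two hours without leucine will provide a positive control. If the bands still overlap, I'll switch to periodate oxidation with a ligation-based qPCR readout. I'll hold off on another set until repeat lanes agree within about five percentage points.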